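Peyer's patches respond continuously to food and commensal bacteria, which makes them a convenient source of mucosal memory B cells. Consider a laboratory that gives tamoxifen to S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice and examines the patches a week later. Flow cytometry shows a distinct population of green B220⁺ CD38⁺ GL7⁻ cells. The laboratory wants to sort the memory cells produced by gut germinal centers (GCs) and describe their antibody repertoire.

The green gate alone cannot supply these cells. S1pr2-CreERT2 also marks activated B cells that become memory without entering a GC. After protein immunization, these can make up about half of labeled memory. They arise throughout the response, so postponing tamoxifen does not remove them. Selecting switched cells sacrifices about half of true GC progeny, while antigen bait can enrich the unwanted cells.

Separate the populations by division history, since GC cells proliferate extensively.

1. Breed mice carrying S1pr2-CreERT2, Rosa26-LSL-ZsGreen, Vav-tTA, and Col1a1-tetO-H2B-mCherry. Doxycycline stops mCherry synthesis, after which each division halves the signal. Avoid tdTomato, whose spectrum overlaps.
2. Inject 2 mg doxycycline intraperitoneally, then provide 1 g/L in water with 5% sucrose for six days. In immunized mice, begin on day 6.
3. Gavage tamoxifen three days after the injection, and harvest three to ten days after that.
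4. Stain with B220-BV605, CD38-Pacific Blue, GL7-eFluor 660, CD95-PE-Cy7, IgD-BV786, and IgM-PerCP-eFluor 710. Place viability dye, CD4, CD8, NK1.1, and F4/80 in a near-infrared dump channel.
5. Gate live, dump-negative singlets, followed by B220⁺, CD38⁺ GL7⁻, and ZsGreen⁺ cells.
6. In each mouse, set the mCherry boundary between bright follicular cells and dim CD38⁻ GL7⁺ CD95⁺ GC cells. Dim corresponds to at least four divisions.
7. Collect dim memory as GC-derived and bright memory as GC-independent, without isotype or antigen gates.

Call the dim fraction predominantly GC-derived, because cells can also divide extensively outside GCs. Results vary among laboratories, and proportions after immunization may not apply to the gut. Verify that nearly all GC cells are dim, that bright memory is almost entirely unswitched, and that dim memory has more mutations and higher CD80 and PD-L2.

If the cross is impractical, sort green IgM⁻ IgD⁻ memory and restrict conclusions to switched cells.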